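This method is for batch E. coli cell-free expression with concentrated extract, around 80 mg/mL protein. Adding more extract while keeping nucleoside triphosphates (NTPs) at standard levels lowers yield. With BL21-derived extract made by lysozyme treatment, osmotic shock and freeze-thaw (LoFT), expect to lose about 80% relative to dilute extract when using creatine phosphate. The optimal NTP level rises with extract concentration, so extra NTPs help concentrated reactions but inhibit dilute ones.

Concentrated extract probably consumes nucleotides faster, leaving too little adenine nucleotide to sustain energy regeneration. Another possibility is that extra NTPs bind excess free magnesium.

Measure extract concentration as final protein content, excluding RNA. Define 1× NTP as 1.0 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. One workable mix uses 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate. With creatine phosphate at 80 mg/mL extract, use 2× NTP. This roughly triples yield, and 3× adds nothing further. Even tuned batch reactions do little or no better than dilute ones.

Glucose, phosphoglycerate and phosphoenolpyruvate follow the same trend with different optima. For each, titrate NTPs up to about 6× at the extract concentration you will use. Include a dilute 1× reaction as a benchmark, and a concentrated 1× reaction with less magnesium to see whether that alone restores yield.

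Concentrated extract autofluoresces strongly. One way to quantify superfolder GFP is to run unboiled samples on SDS-PAGE and compare the fluorescent band with purified standards.

For faster synthesis, dialyze a glucose-powered reaction across a 10 kDa membrane against 32 volumes of stirred feed, made of reaction mix without extract or DNA. More extract then makes more protein and can reach roughly 1 mg/mL in two hours, though yields vary widely. Dialysis lowers the NTP requirement, so titrate again, starting from 1× at 80 mg/mL and 3× at 120 mg/mL.

The batch rescue holds for superfolder GFP expressed from a σ70 promoter in microliter reactions with LoFT extract up to 80 mg/mL. The yield loss also occurs in sonicated extract. With other extracts, other proteins, T7 transcription or larger volumes, compare 1×, 2× and 3× NTP at your usual and target extract concentrations before committing much material.

For ordinary batch production, stay with dilute extract, around 20 mg/mL, and standard NTPs. When the work requires concentrated extract, raise NTPs with it, using 2× by default with creatine phosphate.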